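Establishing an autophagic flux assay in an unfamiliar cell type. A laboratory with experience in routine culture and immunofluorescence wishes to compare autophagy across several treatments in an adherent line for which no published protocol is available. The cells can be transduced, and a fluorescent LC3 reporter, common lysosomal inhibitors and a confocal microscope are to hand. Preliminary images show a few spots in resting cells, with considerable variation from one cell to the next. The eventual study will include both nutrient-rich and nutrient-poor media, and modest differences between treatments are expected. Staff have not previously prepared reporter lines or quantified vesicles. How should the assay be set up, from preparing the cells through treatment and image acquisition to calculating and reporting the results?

Measure how many LC3 puncta accumulate during a short lysosomal block, pairing every treatment with and without inhibitor. Resting counts alone cannot distinguish faster formation from slower clearance, and a few spots with wide variation between cells is normal.

Transduce at low multiplicity, aiming for under 30% positive cells, then select a pool and ideally sort for low, uniform expression, since excess LC3 aggregates. Freeze early stocks. To check that the spots reflect autophagy, prepare a negative control alongside, ideally an ATG7 knockout carrying the same reporter, since partial depletion can leave autophagy running. A nonlipidatable G120A reporter line is a simpler alternative.

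Pilot bafilomycin A1 at 25, 50, 100 and 200 nM for one, two and four hours, with matched vehicle, in both the reporter line and the negative control. Choose the lowest dose and a time at which counts are clearly raised, still rising and separable, but unchanged by the drug in the negative control. Accept submaximal accumulation if necessary, because a longer block can add nonautophagic spots that inflate apparent flux. About 100 nM for two hours is typical, but the window in a new line may differ. Confirm one setting in both media, using EBSS starvation or 250 nM Torin 1 as a positive control. If none works, change inhibitor.

Seed on glass-bottomed plates to reach 60 to 70% confluence, and refresh the medium at a consistent time beforehand. Add inhibitor or vehicle for the chosen interval at the end of each treatment. Fix in 4% paraformaldehyde for 15 minutes and add nuclear and cell outline stains. Choose fields in the nuclear channel and collect stacks at 0.4 µm spacing with a 60x or 63x oil objective, keeping settings constant and unsaturated. Aim for 100 cells per condition.

Count puncta per cell in CellProfiler or Fiji, validating against blinded manual counts before locking the settings. Use total punctate area if spots merge. For each experiment, subtract the vehicle mean from the inhibitor mean to estimate relative flux. Modest effects usually need four to six independent experiments, with every treatment included each day and day treated as a block in the analysis. Report both raw means, their difference and confidence intervals, using experiments as n. Confirm key findings by endogenous LC3-II blotting, or by LC3 immunostaining if reporter expression proves troublesome.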